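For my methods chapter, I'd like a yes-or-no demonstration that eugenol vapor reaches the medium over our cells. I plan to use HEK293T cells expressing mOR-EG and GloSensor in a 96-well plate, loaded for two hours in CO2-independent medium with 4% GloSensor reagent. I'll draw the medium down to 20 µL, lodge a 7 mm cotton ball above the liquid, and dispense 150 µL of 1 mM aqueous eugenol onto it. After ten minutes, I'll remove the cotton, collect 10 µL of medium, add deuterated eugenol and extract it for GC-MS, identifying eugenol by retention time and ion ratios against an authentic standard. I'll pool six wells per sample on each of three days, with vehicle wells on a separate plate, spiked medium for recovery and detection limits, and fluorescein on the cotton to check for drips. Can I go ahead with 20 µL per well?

Twenty microlitres in a standard well makes a layer about 0.6 mm deep on average, in a well roughly 11 mm tall. A 7 mm cotton ball lodged near the top therefore leaves a few millimetres of air. Your 150 µL will bring that ball close to saturation, so the most obvious way to get a false yes is for liquid to drip or creep down the wall. But fluorescein would travel with that liquid and cannot travel as vapor, so you already have a way to tell the routes apart.

Could you get a false no because too little crosses? The cotton holds 150 nmol of eugenol, or about 25 µg. Eugenol is only modestly volatile from water, but diffusion across that gap takes seconds. If just a thousandth of the dose reached the medium, your six pooled half-volumes would contain about 75 ng, which should be comfortably measurable by GC-MS. Some will be lost to plastic, cells and extraction, but the deuterated standard corrects for losses after collection, and the spiked medium tells you what you can detect.

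I would also think about whether the shallow layer dries out or is too hard to sample. Ten minutes beneath wet cotton should cause very little evaporation, and the meniscus gathers liquid at the wall, where you can reach 10 µL. Thin coverage of the central cells might matter if you were interpreting their luminescence, but your readout here is chemical. Likewise, the volume will affect the concentration reached, but you are only claiming that eugenol arrives.

That leaves mistaken identity or contamination. Retention time and ion ratios against an authentic standard make it unlikely that something in the medium or GloSensor reagent would pass as eugenol. The vehicle wells would reveal such a background, and being on a separate plate protects them from neighboring vapor.

So yes, go ahead with 20 µL per well. I am quite confident that the experiment as you have described it will answer your question.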